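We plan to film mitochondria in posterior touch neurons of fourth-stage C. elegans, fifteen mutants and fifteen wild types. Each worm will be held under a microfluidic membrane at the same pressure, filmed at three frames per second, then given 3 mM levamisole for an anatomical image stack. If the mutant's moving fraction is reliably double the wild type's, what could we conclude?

A drug used to make observation possible can change the activity being observed, even in controls. Bafilomycin, given to measure cellular recycling, also raises a signal that starts that recycling, probably through oxidative stress. In these neurons, 3 mM levamisole roughly doubles the fraction of mitochondria moving, even under a membrane, while lowering anterograde speed by about a quarter.

For that to matter, however, the drug has to reach the animal before or during filming. Yours arrives once the movie is finished, so it cannot affect either measure.

Go ahead as planned. Divide moving by total mitochondria for each animal and compare the genotypes. A reliable doubling would mean that, under this restraint, the mutant has a larger share of its mitochondria in motion.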